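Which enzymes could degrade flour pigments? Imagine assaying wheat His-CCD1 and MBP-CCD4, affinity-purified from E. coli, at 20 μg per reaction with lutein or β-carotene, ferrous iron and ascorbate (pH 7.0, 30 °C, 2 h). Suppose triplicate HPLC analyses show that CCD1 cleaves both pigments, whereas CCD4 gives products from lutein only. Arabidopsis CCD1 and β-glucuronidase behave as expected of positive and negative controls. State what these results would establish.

The result that needs most thought is CCD4's failure to cleave β-carotene, since a negative can reflect the preparation. MBP is bulky, and a fusion could misfold or have an obstructed substrate entrance. However, this same fusion cleaves lutein, so it contains folded, iron-loaded enzyme that admits a full-length carotenoid. To explain your result, the tag would have to exclude β-carotene selectively while admitting a molecule of almost the same size and shape. That is possible but unlikely, and a difference in recognition of the hydroxylated rings is a simpler explanation.

Substrate delivery is another consideration, because β-carotene is more hydrophobic than lutein and disperses poorly in water. But wheat CCD1 cleaves it under the same conditions, showing that it is available to an enzyme in this mixture. Iron and ascorbate can also oxidise carotenoids without an enzyme, but the β-glucuronidase control accounts for that background. Neither concern overturns the pattern.

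Finally, 20 μg of the larger MBP fusion contains fewer enzyme molecules than 20 μg of His-CCD1, by roughly a third. That is unlikely to turn substantial cleavage into none, although equal masses and a single two-hour endpoint cannot rank catalytic efficiencies or exclude very slow turnover.

These results would establish that both wheat proteins are active carotenoid cleavage enzymes in vitro, with different substrate ranges under your conditions: CCD1 cleaves lutein and β-carotene, while CCD4 cleaves lutein with no detectable activity on β-carotene. Both are therefore candidates for degrading flour pigments, of which lutein is the main one. Whether either actually does so in grain or flour would require evidence of its presence there and of altered pigment levels when it is lost.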